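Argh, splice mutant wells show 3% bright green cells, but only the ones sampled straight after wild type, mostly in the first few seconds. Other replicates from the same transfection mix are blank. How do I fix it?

This is almost certainly carryover of wild type cells in the sample probe or tubing. Bright events that arrive early, only after wild type, and are missing from replicates of the same mix are the classic pattern. Your mutant looks properly dark, and there is no reason to remake the DNA.

Next time, run untransfected cells and mutants first and wild type last. Put one or two wash wells of buffer after every bright sample, and check whether the sampler reads by row or column so that they land in the right place. Turn on or increase the probe rinse between wells, starting with two or three cycles. With tubes, backflush and run water for about 30 seconds between samples.

To confirm it, run wild type, then plain buffer, then a mutant that was previously blank. Green cells should appear in the buffer, leaving the mutant clean or nearly so. Repeat with your new rinse settings to see whether they are enough.

You can probably rescue the existing data. Plot GFP against time, gate out the initial burst, and apply the same cutoff to every well. If the affected wells then match their blank replicates, use them and note the gate. If green cells trail through the whole acquisition, exclude those wells or rerun any leftover cells.

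If carryover persists despite rinsing, run the core's cleaning cycle, typically 10% bleach for five to ten minutes followed by at least as long with water, and ask them to check the probe wash. Sticky or concentrated samples make things worse, so filter the cells and keep them at around a million per mL or less in buffer with 2 mM EDTA.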